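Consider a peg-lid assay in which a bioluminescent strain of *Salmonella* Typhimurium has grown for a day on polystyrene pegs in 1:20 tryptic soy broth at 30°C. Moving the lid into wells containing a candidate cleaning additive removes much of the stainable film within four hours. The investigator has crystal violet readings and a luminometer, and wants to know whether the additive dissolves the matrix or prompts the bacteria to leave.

The answer requires reversibly arresting the attached cells. Sodium azide can do this, but preservative doses of 0.02–0.2% can leave a biofilm responsive, making cell-driven dispersal look purely chemical. Expect to need about 6% (w/v) for 2 hours.

That estimate rests on little evidence, so calibrate on the pegs. Immerse them in medium containing 0.5–10% azide, include untreated pegs, and record luminescence every 15 minutes, preferably overnight. Select the lowest dose and shortest exposure giving sustained background readings.

Transfer pretreated pegs into additive or vehicle, each with and without full-strength azide, and monitor light from a duplicate plate. After 2 and 4 hours, rinse and stain. Percent remaining is 100 × additive absorbance / matched vehicle absorbance, both blank-corrected.

Provided azide alone preserves biomass, dispersal that stops under azide and returns on washout supports a need for active cells. Dispersal despite confirmed suppression suggests direct action. These azide quantities can kill, so weigh them in a fume hood and rinse before adding any acid.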